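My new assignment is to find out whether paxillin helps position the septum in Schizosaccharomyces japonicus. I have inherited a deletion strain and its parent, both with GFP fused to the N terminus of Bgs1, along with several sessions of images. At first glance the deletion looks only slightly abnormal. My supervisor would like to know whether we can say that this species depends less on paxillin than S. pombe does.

A fluorescent tag can make a mutant healthier while leaving its control looking the same. In S. pombe, GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ, and it reportedly helps an rng2 mutant as well. Control septa are already centered, so the gap shrinks even when both strains carry the fusion. I could mistake such a rescue for a species difference.

The pxl1Δ evidence comes from a single construct, and I do not know whether it carries over to S. japonicus. More stable or active Bgs1 might secure a loose ring sooner, but that is unproven. I need to test our own fusion.

First, I will obtain the parent and deletion with untagged Bgs1, keeping other markers the same. I will grow all four strains in independent replicates and stain them with Calcofluor White.

Next, I will measure length L and the distance d from septum to closest tip, giving a percent offset of 100 × (L/2 − d)/L. I will plot the distributions, record the fraction beyond 10%, and keep separate counts of cells with one septum and with several.

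My main estimate will be untagged deletion minus untagged parent. The tag's bias will be (tagged deletion − tagged parent) − (untagged deletion − untagged parent), with a confidence interval across replicates. For defect frequencies, a negative value points to rescue and a positive one to aggravation.

Finally, I will look for sliding by filming a ring marker about every three minutes from spindle appearance, with Bgs1 untagged. That marker also needs checking against the unmarked deletion, since Cdc15-GFP is lethal with pxl1Δ in S. pombe.

For now, I will tell my supervisor that our images describe the GFP-Bgs1 background and may understate paxillin's role. The species comparison needs untagged pairs from both yeasts.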